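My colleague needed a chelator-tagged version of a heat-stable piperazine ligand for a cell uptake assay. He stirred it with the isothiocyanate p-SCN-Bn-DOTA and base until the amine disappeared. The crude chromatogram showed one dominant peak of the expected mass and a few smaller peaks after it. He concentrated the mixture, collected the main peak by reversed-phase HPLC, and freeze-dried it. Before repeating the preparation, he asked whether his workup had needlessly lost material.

His workup was appropriate. Immediate purification wastes product when unprotected DOTA-p-nitrophenyl ester has left extra nitrophenyl groups on the conjugate, because about 3 hours at 70 °C would convert those adducts into the desired compound. His reagent was an isothiocyanate, which forms a thiourea and supplies no nitrophenyl groups. The small peaks therefore cannot be those adducts, and heating would only risk damaging the linkage. He should repeat the same procedure, confirming the purity, mass and absence of metal complexes in the fractions he keeps.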